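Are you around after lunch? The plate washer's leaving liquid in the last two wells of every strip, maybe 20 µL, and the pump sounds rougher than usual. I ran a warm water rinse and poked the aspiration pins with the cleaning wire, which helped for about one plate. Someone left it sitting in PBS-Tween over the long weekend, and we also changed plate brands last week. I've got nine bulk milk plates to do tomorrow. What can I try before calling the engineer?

I can't come and look, but my bet is dried salt from the PBS-Tween, since cleaning helped briefly. It probably needs a much longer soak.

Start by dispensing and aspirating water on one plate of each brand, then work through these:

- If the same wells stay wet on both, clean the manifold. Flush with warm deionized water, soak for an hour or two with the cleaner the manual recommends, wire the pins and flush thoroughly, so that loosened crystals leave instead of blocking them again. Remove and sonicate it if the manual allows.
- If aspiration seems weak or the pump still sounds rough, look for lost vacuum. Empty the waste bottle, reseat its cap and seal, check for cracked or kinked tubing, and replace the pump's inline filter if it's wet. Tween foam easily reaches that filter, so check it during the soak.
- If only the new plates stay wet, their wells are probably a different depth or shape. Lower the aspiration height in 0.1 to 0.2 mm steps, keeping the pins clear of the bottom. Also check that the strips are pressed fully home and the carrier and manifold are level, since a tilt leaves one end wet.

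Afterwards, run three or four dummy plates, as the last fix only held for one. Weigh one dry and again after washing. A gain below about 0.2 to 0.3 g, with no visibly wet wells, is fine.

If it still dispenses evenly tomorrow, you can add a final aspiration and tap each plate out on paper towel. Otherwise, nine plates are manageable by hand with 300 µL per well and the kit's usual number of washes, staggered about ten minutes apart. Finish with a water rinse, since milk clogs pins too.

Call the engineer if the pump remains rough with clear lines and a dry filter, and switch it off if it grinds or smells hot.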